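A test that depends on a later consequence misses activity that stops short of it. A drug can deplete the parasite Theileria inside white blood cells while those cells keep multiplying, possibly because the remaining parasites suffice to drive growth. Judged by host survival, the drug does nothing.

Likewise, a compound can switch on enlargement genes in heart cells grown from human stem cells without increasing their area, perhaps because they are flat and immature. Both readouts demand something extra.

Exercise.

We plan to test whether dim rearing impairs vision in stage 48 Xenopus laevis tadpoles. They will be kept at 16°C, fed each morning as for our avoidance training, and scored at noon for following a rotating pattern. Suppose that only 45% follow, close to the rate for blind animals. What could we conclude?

Solution. The score requires an action as well as a perception, so anything that suppresses the action imitates lost perception. Sight corresponds to parasite loss or gene activation, and swimming to host arrest or enlargement. Experience suggests that satiated tadpoles often stay still. If half swim and 90% of those follow, we get 45%, and could wrongly blame dim rearing. Vision remains undetermined.

Unlike the cell assays, this readout can probably be rescued. Move every group into clean medium and withhold food for 24 hours, including the test morning, since the feeding rule for avoidance training doesn't carry over. The best interval is unknown, so confirm in a pilot that most animals swim and stay healthy. Retest beside sighted controls, count motionless animals, and feed immediately afterward.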